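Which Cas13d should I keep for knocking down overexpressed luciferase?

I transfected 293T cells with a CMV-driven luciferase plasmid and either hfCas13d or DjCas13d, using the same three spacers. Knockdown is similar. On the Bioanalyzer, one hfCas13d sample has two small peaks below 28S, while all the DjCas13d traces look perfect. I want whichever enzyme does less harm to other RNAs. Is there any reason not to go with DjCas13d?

Best answer: Those traces can rank orthologs backwards, so don't even use them to exclude one. DjCas13d can spare rRNA while disturbing hundreds of genes, whereas the usually cleaner hfCas13d sometimes fragments it.

Express untargeted mCherry from each enzyme's plasmid, and transfect targeting and non-targeting guides in triplicate. At 48 hours, divide background-subtracted fluorescence with the targeting guide by that enzyme's own non-targeting value. At similar knockdown, keep the enzyme whose ratio is nearest one. This tracks RNA-seq for overexpressed targets like yours, though evidence is limited, so sequence if it's close.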